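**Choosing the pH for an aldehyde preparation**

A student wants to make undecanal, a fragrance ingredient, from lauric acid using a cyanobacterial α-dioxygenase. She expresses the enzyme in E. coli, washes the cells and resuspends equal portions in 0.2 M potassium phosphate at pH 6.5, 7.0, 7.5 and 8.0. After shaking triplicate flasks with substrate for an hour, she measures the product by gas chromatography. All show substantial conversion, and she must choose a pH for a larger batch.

Keep the phosphate buffer and choose the pH that gives the best reproducible yield. For each flask, divide the moles of undecanal by the moles of lauric acid supplied. Plot the mean and standard deviation against pH. If neighboring values are indistinguishable, work near the middle of that plateau, then confirm the yield at the larger scale with comparable cell density and aeration.

Buffer identity would need more attention with a purified α-dioxygenase. Direct exposure to phosphate or certain sulfonate buffers can remove much of its activity and distort its pH profile. Such a preparation is best assayed in separate acetate, Tris and glycine buffers, compared at shared pH values.

This student's enzyme, however, remains inside whole cells. Cells can convert fatty acids in 0.2 M phosphate, probably because they regulate their internal phosphate, and her flasks already show good conversion. Her larger batch will use cells too, so the measurements answer her question as they stand. She should report the result as the best medium pH for whole-cell conversion.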